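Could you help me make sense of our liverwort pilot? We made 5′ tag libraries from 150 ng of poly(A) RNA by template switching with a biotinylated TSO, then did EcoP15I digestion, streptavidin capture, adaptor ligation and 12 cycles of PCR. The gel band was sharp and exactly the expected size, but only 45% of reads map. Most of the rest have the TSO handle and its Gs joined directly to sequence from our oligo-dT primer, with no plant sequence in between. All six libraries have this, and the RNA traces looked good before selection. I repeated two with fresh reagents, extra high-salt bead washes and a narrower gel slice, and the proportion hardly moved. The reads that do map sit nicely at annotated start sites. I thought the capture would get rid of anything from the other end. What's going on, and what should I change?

Your TSO and oligo-dT primer are almost certainly forming a dimer during reverse transcription. It carries the TSO's biotin and handle, so it survives capture, washing and PCR. EcoP15I then cuts a fixed distance from its site, making dimer tags the same size as real ones.

I'd make these changes, in order:

1. If your oligo-dT primer is unmodified, reorder it with 5′ biotin-TEG. The bulky group probably hinders the enzyme from switching onto the TSO at the primer's 5′ end. Poly(A) ends will now bind the beads too, but shouldn't amplify, provided only the TSO carries your final PCR handle.
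2. Remove remaining dimer before digestion, while it is still shorter than the cDNA. Do two 0.7× SPRI cleanups on the double-stranded cDNA, or gel-select above about 300 bp.
3. Try fivefold and tenfold less oligo-dT primer, since excess primer feeds the reaction.
4. If it persists, order a 3′-blocked TSO, which cannot prime on the other oligo. Check yield, as blocking can reduce switching.

How much the biotin will help is uncertain, so test both primers on one RNA alongside a no-RNA control, running the cDNA on a Bioanalyzer before and after cleanup. A short product in sample and control confirms the dimer. If the sample also has little long cDNA, measure your poly(A) RNA by fluorometry, because the good traces predate selection and low input favors dimers. Sequence shallowly and compare the fraction of unfiltered reads containing primer sequence, in either orientation, before remaking all six.

Should that fail, reverse transcribe on oligo-dT beads, which lets you wash away short products in solution, or switch to cap trapping.

Your mapped reads are usable, so if duplication is low, sequencing about twice as deep may be the cheapest rescue for this pilot.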